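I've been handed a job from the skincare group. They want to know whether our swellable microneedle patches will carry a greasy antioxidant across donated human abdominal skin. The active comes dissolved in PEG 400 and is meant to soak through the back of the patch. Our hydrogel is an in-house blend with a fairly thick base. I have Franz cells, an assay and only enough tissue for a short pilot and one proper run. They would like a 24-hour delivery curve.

What will make these needles swell? It is unlikely to be the PEG, which I can confirm by weighing pieces soaked in it and in buffer. The water has to come from the skin, so any patch that backs out early will stay hard and give me a false zero.

My first thought was a weight with holes in it, but a loose weight can allow exactly that. I need a stiff, open grid held by the same clamp as the glassware, with a gap underneath for swelling.

I'll dermatome the skin to about 350 µm and attach it under a steel ring that surrounds the patch. With dental wax beneath, I'll push the patch in for 30 seconds using a flat syringe plunger. Over ring and patch goes the grid, a steel disc 28 mm wide and 0.5 mm thick with about 60 mm² open in the middle. Either round holes or a cross will do. Next I'll position the donor and clamp all the layers to the receiver. Once that is secure, I'll add about 1 mL of solution and seal the top.

The ring is my main uncertainty. The starting thickness is 0.5 mm, but that has only slender support, from piglet skin and a single hydrogel. My base is thick, so I'll spend the pilot finding a spacer that keeps the needles seated without crushing the swelling patch.

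I'll pick the receiver co-solvent from measured solubility, probably within 5–30%, to keep sink conditions. Delivery could begin almost immediately, so my first sample is due by 15 minutes. Cells without needles will tell me what crosses the skin unaided.

At the end I'll inspect each patch for swollen, embedded needles and look for every hole with methylene blue. If a blank cell shows only dents and unswollen needles, I'll log a retention failure instead of blaming the antioxidant.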